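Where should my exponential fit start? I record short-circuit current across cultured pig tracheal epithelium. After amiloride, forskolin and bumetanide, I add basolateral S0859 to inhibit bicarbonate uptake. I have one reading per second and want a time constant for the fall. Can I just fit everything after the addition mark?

Best answer: First repeat your additions on matched inserts with CFTR blocked. In human bronchial cultures, S0859 causes a brief rise that survives CFTR block and is inhibited by CaCCinh-A01, suggesting calcium-activated chloride channels. A similar rise would distort your time constant.

If you see one, fit after it ends, or use CaCCinh-A01 after confirming that it removes the rise and spares CFTR current. Subtract the blocked trace only if it returns to baseline. In pig cultures, S0859 can lower current without CFTR, so subtraction could erase real inhibition.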